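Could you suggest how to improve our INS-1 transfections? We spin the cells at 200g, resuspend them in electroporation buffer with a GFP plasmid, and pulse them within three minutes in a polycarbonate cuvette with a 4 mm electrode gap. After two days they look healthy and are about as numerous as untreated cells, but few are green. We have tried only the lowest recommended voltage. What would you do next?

Plasmid enters a cell only where the electric field is strong enough to open its membrane. When cells are spun onto nanopores and pulsed within minutes, that probably requires a quick, tight seal, which is why alumina coating can matter so much. Your cells are resuspended in a cuvette, where the field acts through the liquid. They have no pores to seal against, so ordinary pulse optimisation is the right approach.

1. Keep cell density, buffer, volume, plasmid concentration and pulse length constant.
2. Raise the voltage in several steps across the manufacturer's recommended range. The field in V/cm is the voltage divided by 0.4.
3. Include untreated cells and a pulse without plasmid at each setting.
4. Transfer the cells promptly to warm medium, seeding equal numbers.
5. At 48 hours, multiply the GFP-positive fraction by the absolute live count.

Choose the setting that yields the most live green cells, and confirm it on another day. Good survival with little expression at the lowest voltage suggests that your pulse is simply too gentle.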